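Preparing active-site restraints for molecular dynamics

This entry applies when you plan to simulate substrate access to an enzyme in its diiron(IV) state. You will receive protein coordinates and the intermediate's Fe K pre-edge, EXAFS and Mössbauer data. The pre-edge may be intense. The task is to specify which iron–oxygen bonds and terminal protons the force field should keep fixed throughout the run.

1. Build symmetric closed, asymmetric closed and open cores in the protein before fixing any bonds. Vary bridges and terminal protonation, because the simulation cannot repair wrong connectivity.

2. Always include an asymmetric closed core with terminal hydroxide. In methane monooxygenase calculations it is as intense as open cores, so choosing by area could delete a real bridge.

3. Compute every pre-edge with one calibration against known complexes, allowing at least 10% area error. This reveals whether the topologies overlap in your enzyme too.

4. Compare model Fe–Fe distances with EXAFS, since open cores are longer. Discount borderline values, because models can miss by about 0.2 Å.

5. Simulate Mössbauer spectra from each pair of calculated isomer shifts and the experimental splitting. One narrow doublet disfavors asymmetric closed cores. Check its position, as equivalence alone cannot identify the core.

6. Record misfits in pre-edge shape, energy and any Raman data, which may favor another model.

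7. Parameterize the best joint match to pre-edge, distance and Mössbauer data. If you have only a large area, postpone fixing the connectivity.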